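A yeast biologist would naturally assume that equal doses of azide, a respiratory inhibitor, have equal effects. Yet it slows particles inside cells much more when added directly than when given in glucose medium after a sugar-free wash. The protection from washing is unexplained.

Ecologists meet something similar. Predatory bugs offered only poor prey eat far fewer if they had rich food during the previous two days, probably because reserves tide them over. In neither case does a standard test cancel what came before.

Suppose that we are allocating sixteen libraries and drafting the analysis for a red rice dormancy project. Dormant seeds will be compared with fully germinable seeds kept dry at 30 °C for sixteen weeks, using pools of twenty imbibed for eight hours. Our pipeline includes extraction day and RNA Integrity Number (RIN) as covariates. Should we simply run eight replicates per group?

Storage precedes our test as the wash and the meal precede theirs. Unlike a wash, though, it cannot be equalised, because it creates the comparison. Its known effect in red rice is to lower RIN from 8–9 to 6–7 despite full germination, probably partly through RNA damage, and early imbibition leaves the gap in place. RIN is therefore confounded with dormancy. Adjusting for it can erase real signal, and more replicates will not separate the two.

1. Pilot both groups together, and arrange one library method that accepts RIN near 6.
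2. Allocate four libraries per seed type to eight hours at 30 °C, and four to eight days at 10 °C.
3. Treat the RIN gap as a treatment effect, and do not automatically adjust it away.
4. Compare expressed gene counts, the most abundant transcripts and clustering. If only one of the two low-RIN groups diverges, degradation is unlikely to be the driver, although individual transcripts may still be biased.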